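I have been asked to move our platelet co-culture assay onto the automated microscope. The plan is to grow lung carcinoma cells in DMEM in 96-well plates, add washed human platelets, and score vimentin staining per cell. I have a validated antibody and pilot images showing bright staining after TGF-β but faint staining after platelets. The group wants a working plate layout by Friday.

Longer exposures won't fix weak induction, so I should start with what the platelets encounter. DMEM's 1.8 mM calcium may activate them before they land, whichever instrument reads the plate. Roughly equimolar EGTA could help, while more than 3 mM could erase the response. Support for this is slim and the mechanism is unconfirmed, so my first plate must test it.

Six rows will get 0, 1, 1.5, 2, 2.5 and 3.5 mM EGTA, with replicate columns for buffer, platelets and 20 ng/mL TGF-β. In a final 100 µL, 2 mM takes 2 µL of 100 mM stock. I'll dispense it into fresh medium and follow immediately with platelets at a final 2 × 10⁷/mL. Because I'm measuring protein, I'll add two volumes of medium at 24 hours and fix on day three.

I'll keep the dose giving the strongest platelet response without shifting baseline staining, the TGF-β response or attached cell counts. I won't score cell scattering, because chelation alone can loosen junctions.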